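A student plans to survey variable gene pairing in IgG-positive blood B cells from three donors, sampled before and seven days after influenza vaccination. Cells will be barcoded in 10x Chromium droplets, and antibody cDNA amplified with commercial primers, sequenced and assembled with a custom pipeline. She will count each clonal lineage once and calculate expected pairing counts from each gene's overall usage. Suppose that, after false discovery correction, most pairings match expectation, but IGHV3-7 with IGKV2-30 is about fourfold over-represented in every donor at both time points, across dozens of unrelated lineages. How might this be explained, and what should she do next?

What is being counted here is two sequences sharing a barcode, so I first wonder whether the method could favour this pair in every sample. Primers that favour either gene would raise its overall usage too, which the expected count already absorbs. A fourfold excess needs a bias specific to the combination, and that is hard to produce when the chains are separate transcripts. Misassignment between similar genes mostly cancels for the same reason.

Could stray RNA or one expanded clone do it? Stray light-chain RNA would attach to many heavy-chain genes, while a clone split by the pipeline would leave closely related junctions. Neither fits dozens of unrelated lineages in every donor. Without a real preference, I would expect a ratio near one, as most other pairs show.

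I therefore read this as probably a real pairing preference, reflecting chain compatibility or selection by a common antigen. Its presence before vaccination argues against this vaccine causing it. She should inspect the junctions and alignments, then look for the same enrichment in independent paired-chain data obtained with different chemistry and software. Comparing naive with IgG-positive cells would then help separate an early pairing preference from later antigen selection.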